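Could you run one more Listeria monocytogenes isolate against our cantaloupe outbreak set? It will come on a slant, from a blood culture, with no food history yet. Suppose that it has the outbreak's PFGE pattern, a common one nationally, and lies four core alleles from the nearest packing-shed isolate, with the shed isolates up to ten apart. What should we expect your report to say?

It could say either included or excluded. Your newcomer's distance is smaller than the group's own width, and at that scale a count says little about origin. Relatives from different sources may be divided by just a handful of inherited changes, easily swamped by the variation within each source.

Those four alleles might be private changes in a descendant of the shed population. They might equally include the very variants that all shed isolates carry and this one lacks. A seven-allele cutoff accepts it both ways, and UPGMA may too, so you could blame cantaloupe and stop looking for the real food.

Our report will therefore rest on whether it falls inside the clade of shed isolates and linked cases. Send some unrelated PFGE matches too, and an outgroup sharing the sequence type but not the pattern. We'll build a rooted neighbor-joining tree from combined assembly-based and assembly-free calls, which can separate a close outsider that those methods admit. Even at four alleles, we'll confirm by whole-genome MLST, and leave the assignment provisional until you have the food history.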